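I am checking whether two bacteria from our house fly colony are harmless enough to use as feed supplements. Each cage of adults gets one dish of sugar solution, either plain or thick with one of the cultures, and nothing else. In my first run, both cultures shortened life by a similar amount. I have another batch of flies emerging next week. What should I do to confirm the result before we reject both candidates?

Your first instinct may be to add replicates, but those would repeat a possible bias: only your controls have clean liquid. Going without it can shorten life unequally across cultures, making a harmless candidate resemble a harmful one.

Split every treatment, controls included, into cages with a separate, constant supply of sterile water and cages without. Judge the candidates with water present, plating guts to confirm uptake. Report both conditions and how far water shifts each median. The supporting evidence is slim and comes from mosquitoes, so those shifts are your check in flies.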